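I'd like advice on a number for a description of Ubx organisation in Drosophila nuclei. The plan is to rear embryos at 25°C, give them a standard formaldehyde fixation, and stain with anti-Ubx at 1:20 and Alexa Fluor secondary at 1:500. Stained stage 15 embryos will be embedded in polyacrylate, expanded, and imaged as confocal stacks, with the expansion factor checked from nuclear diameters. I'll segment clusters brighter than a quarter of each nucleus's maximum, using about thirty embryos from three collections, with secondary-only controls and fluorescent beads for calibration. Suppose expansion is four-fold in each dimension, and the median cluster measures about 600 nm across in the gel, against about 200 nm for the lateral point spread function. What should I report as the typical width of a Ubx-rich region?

Dividing 600 nm by the four-fold expansion gives 150 nm in the original embryo. Optical blur adds little to that. Treating the cluster and point spread function as roughly Gaussian, with widths defined the same way, subtraction in quadrature gives √(600² − 200²), or about 565 nm in the gel and 140 nm before expansion. The clusters are three times the width of the point spread function, so you are resolving them.

Could formaldehyde have gathered Ubx into these clusters? It can shift mobile proteins, but to invent them it would have to collect dispersed Ubx into patches tens of protein diameters wide. Crosslinking mainly ties a DNA-binding protein to its immediate neighbours, and nothing you describe suggests wholesale rearrangement. It gives you no reason to adjust a width reported for fixed tissue.

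Give the segmentation threshold and the spread between embryos alongside the median. I would report that Ubx-rich regions in fixed stage 15 nuclei are typically about 140 nm across, corrected for expansion and blur (150 nm without the blur correction).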